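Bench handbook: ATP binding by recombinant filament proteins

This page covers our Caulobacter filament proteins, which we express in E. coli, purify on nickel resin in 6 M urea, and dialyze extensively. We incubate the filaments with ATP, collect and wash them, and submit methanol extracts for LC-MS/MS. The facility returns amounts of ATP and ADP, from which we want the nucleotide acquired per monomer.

1. Reserve protein from every batch that never receives ATP. Host ATP and ADP can remain despite urea and dialysis, and ATP-only blanks miss them.
2. Incubate, wash, and extract it alongside treated protein, ATP alone, and buffer, so handling losses match.
3. Subtract buffer from reserved protein and ATP alone from treated protein. Divide each by its recovered monomer, because recoveries vary.
4. Report both occupancies and the increase, which must exceed replicate uncertainty to count as added binding. Expect a small baseline, but never reuse one, because the evidence is too thin for a standard correction.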